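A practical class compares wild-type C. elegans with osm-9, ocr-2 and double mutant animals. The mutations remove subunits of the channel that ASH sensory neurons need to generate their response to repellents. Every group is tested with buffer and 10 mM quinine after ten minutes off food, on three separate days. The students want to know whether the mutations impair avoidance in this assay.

**1. When can one shared wait give the wrong direction?**
It can when mutants lack signaling inhibitors. RGS singles switch from defective to hypersensitive around 30 minutes off food and the double around 45 to 60, requiring an hour's series with wild type throughout.

**2. Does that apply here?**
No. These worms lack the channel that produces the response, so there is no excess signal for food deprivation to dampen.

**3. How should the class proceed?**
They should check the buffer controls, compare each mutant's fraction responding with wild type's and read a clear reduction as impaired avoidance.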